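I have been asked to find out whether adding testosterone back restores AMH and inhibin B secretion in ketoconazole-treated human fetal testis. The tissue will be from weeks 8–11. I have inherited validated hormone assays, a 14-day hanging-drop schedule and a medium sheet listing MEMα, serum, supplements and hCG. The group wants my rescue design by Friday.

A rescue needs a deficit, so I must secure that first. The hCG on this sheet could drive Leydig cells hard enough to overcome partial inhibition, leaving me nothing to restore. Unstimulated explants should make ample testosterone for a two-week pool, as even second-trimester ones do.

I will drop hCG from the base and use 1 IU/mL only in a separate responsiveness arm. Each fetus will also supply vehicle, 1 µM ketoconazole and ketoconazole plus testosterone, all at 0.1% DMSO. I will replace the medium completely every 48 hours and pool it by fragment.

My first readout will be testosterone and androstenedione by LC-MS/MS. For ketoconazole alone, percentage suppression is 100 × (1 − treated/mean of that fetus's vehicle fragments). Only after a paired test confirms it will I interpret AMH and inhibin B in the rescue arm.

The masking evidence is sparse and other groups' findings are inconsistent. I will check it on early samples by running vehicle and drug with and without hCG.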